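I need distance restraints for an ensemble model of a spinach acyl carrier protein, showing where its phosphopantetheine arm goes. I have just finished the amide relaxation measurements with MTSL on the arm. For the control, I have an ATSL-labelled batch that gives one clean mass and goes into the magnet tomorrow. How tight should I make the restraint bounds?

Settle the reference before choosing bounds. ATSL can hold a mobile arm in two persistent states that share one mass, doubling your most useful peaks and making the derived restraints too long. Evidence for this is limited, but the risk is easily avoided. Reduce your measured MTSL sample with fivefold excess ascorbic acid for two hours at 25 °C. Check the pH, wait until recovery levels off, and confirm single peaks against a holo spectrum. Then remeasure and build your restraints from Γ₂ = R₂(paramagnetic) − R₂(reduced).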